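A cutoff at 75% frequency often removes the commonest genetic variants from estimates of adaptation. In genomes without recombination, it also removes the evidence that harmful mutations are riding along with beneficial ones, so adaptation is overestimated.

Dissecting a crab's hormone-storage organs can leave behind the small regions richest in one hormone. Because the organs are most fragile at the molt, the loss can resemble secretion. These cases share a pattern rather than a mechanism: what gets left out is tied to the process under study.

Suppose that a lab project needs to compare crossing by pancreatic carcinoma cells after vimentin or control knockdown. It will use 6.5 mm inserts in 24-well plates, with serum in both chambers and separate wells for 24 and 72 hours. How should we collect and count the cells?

Staining the underside alone would impose a cutoff on grip. Loosely anchored cells would be our excluded variants, and knockdown, like molting, could enlarge the loss. Here the estimate would err downward, possibly concealing increased crossing.

Cells in such long assays can cross and drop into the well, and vimentin knockdown can increase this loss, which the membrane count alone cannot reveal. Always count both compartments.

1. Lift inserts gently and count the undersides.
2. Pellet the lower medium and count viable cells.
3. Fix the floors with 70% ethanol and count about eight random fields.
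4. Scale field means to 0.33 cm² for membranes and 1.9 cm² for floors.
5. Report underside and lower-well totals separately, then sum them to estimate crossing.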